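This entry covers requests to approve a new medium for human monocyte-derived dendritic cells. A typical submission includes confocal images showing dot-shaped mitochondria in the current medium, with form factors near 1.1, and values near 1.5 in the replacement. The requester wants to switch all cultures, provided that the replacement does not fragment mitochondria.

Dot-shaped controls score near the minimum of perimeter²/(4π × area), so either budding or elongation can raise their form factor.

1. Hold approval, because the increase cannot exclude fragmentation.
2. Obtain electron micrographs from the same culture day to measure size independently.
3. Record the longest span of 100–150 profiles per medium across several donors. Compare distributions and donor means, because cutting angles vary.
4. Decline the switch if profiles shrink, since that supports fragmentation. Approve it if longer profiles accompany continuous tubules. Otherwise, record the result as unresolved.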